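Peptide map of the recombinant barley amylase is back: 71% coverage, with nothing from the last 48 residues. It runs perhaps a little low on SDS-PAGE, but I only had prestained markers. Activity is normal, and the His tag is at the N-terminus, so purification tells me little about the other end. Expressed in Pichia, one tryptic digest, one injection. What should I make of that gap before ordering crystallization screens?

Most likely it's an ordinary coverage gap. At 71% from one tryptic run, missing 48 consecutive residues is weak evidence of truncation. Losing them would also remove much of the C-terminal sheet domain, which is hard to square with normal activity, and prestained markers can easily mislead by a few kDa. A short or ragged trim is plausible in Pichia, though, and matters for crystals.

I'd order the screens now and check the following before setting drops:

1. Digest the construct in silico. Peptides under about seven or over about 30 residues are easily missed. Search your existing data again with semi-tryptic specificity and variable hexose on Ser/Thr, since clipping or O-mannosylation could also hide them.

2. Get an intact mass by LC-MS on 5 to 10 µg, which is the most decisive test. Losing all 48 residues would remove about 5.3 kDa, whereas ragged ends give species separated by residue masses, and mannoses give steps of 162 Da. If you used the alpha-factor leader, allow for leftover N-terminal spacer repeats of 200 Da each. Treat with Endo H if N-glycans obscure the spectrum.

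3. While waiting, run a reducing gel with unstained markers. A 5 kDa loss from a roughly 45 kDa protein should show, although a few residues won't.

4. If the mass is ambiguous or unavailable, map again with chymotrypsin or Asp-N. Finding the terminal peptide proves that some full-length protein is present, though it doesn't exclude a mixture.

If you have one dominant species, go ahead, even if it is slightly short. If the ends are mixed, polish by ion exchange, and next time harvest earlier and induce at 20 to 25 °C with 1% casamino acids to limit proteolysis.

Check which isozyme you have, too. AMY1 has a flexible C-terminal tail that is prone to trimming, and it was crystallized from a construct lacking the last nine residues, so that is a sensible fallback if heterogeneity persists.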